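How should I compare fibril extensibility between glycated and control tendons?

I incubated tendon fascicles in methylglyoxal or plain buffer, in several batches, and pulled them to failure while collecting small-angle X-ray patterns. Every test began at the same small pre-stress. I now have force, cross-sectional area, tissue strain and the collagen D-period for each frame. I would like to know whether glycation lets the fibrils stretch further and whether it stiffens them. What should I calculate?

Best answer: Look at where the fibrils start before you calculate any percentages. Strong methylglyoxal treatment can shorten the period at pre-stress, D₀, by 1–2 nm, and a native fibril's period only grows by a little over 2 nm before yield. With the usual strain, (D − D₀)/D₀, treated fibrils can therefore look almost twice as extensible even if both groups finish at the same period.

1. Compare D₀ between groups, and set the difference against your controls' extension to yield. If it is negligible, ordinary strain will do.

2. If it is appreciable, plot stress against absolute D for every fascicle. Plotting D − D₀ keeps the offset, while borrowing the control D₀ gives negative strains to treated fibrils under tension.

3. Compare D at one consistently defined endpoint, such as tissue yield by a 0.2% strain offset. Inspect the peaks there. Beyond yield they broaden, and treated samples may split into loaded and relaxing populations, which need two Gaussians.

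4. Calculate Δextension = ΔD_yield − ΔD₀, where Δ is treated minus control. Give a confidence interval for each term, with percentage strain alongside. Say that glycated fibrils reach a longer period only if ΔD_yield supports it.

5. Take stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. If the matrix bears negligible load, fibril stress is tissue stress divided by fibril area fraction, about 0.74 for rat-tail tendon. Modulus is this slope times D₀, so it carries a small baseline effect.

6. Include batch as a factor in the group comparisons, because stresses can vary considerably between batches.

Strain still correctly describes extension from the mounted state, and equal D does not prove equal molecular strain. The evidence for the size of the shortening is limited and comes from doses far above physiological levels, so rely on the shift you measure in step 1.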